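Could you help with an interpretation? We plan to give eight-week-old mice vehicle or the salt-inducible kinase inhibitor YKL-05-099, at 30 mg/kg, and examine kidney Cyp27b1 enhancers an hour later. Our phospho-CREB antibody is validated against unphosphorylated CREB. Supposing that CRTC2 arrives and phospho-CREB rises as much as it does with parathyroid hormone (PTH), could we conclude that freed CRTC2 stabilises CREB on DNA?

Most people would ask whether the antibody distinguishes the phosphorylated form, but your validation covers that. The weak point is inferring a mechanism from a single compound, since its effects on connected processes land in the same measurement. In mouse heart cells, ranolazine blocks a current that prolongs the action potential, yet lengthens it further, probably through other currents. It takes a more selective drug to reveal the expected shortening.

Your connected process is the animal's own PTH release. That would increase CREB phosphorylation, which you would mistake for stabilisation.

So you couldn't conclude it yet. YKL-05-099 can push serum PTH up, and the unrelated SK-124 can recruit CRTC2 with no gain in PTH or phospho-CREB, making the hormone the likelier explanation. Experience varies among labs, so check PTH and its opponent FGF23 over 0.5 to 24 hours, especially at one and three. Add an SK-124 group and verify CRTC2 recruitment there. Then block the PTH receptor: a hormonal phospho-CREB rise should disappear, while a direct one should persist.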